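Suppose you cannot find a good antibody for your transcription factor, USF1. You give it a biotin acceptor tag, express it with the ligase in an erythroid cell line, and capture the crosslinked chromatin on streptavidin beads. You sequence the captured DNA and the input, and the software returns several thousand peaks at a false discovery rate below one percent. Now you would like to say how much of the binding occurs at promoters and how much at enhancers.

Before you count, ask where this protein can bind. It prefers accessible DNA, whichever beads you use. Yet a quarter or more of statistically convincing peaks can lie in closed chromatin, and those usually fail independent checks. They are mostly distal, so counting everything exaggerates your enhancer fraction. Get a DNase map, from closely related erythroblasts if necessary. Take the strongest 250 bases of each peak, and count it only if that stretch overlaps a sensitive region. Support for this comes from limited antibody-based work, so test both groups by qPCR in fresh pull-downs.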